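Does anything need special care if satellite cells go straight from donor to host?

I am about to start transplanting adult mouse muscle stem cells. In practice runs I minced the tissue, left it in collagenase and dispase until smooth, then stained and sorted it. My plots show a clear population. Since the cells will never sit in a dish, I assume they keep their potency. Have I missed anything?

Best answer: Skipping culture is not enough. The enzyme incubation itself switches on p38 and JNK, which reduces survival and engraftment even when your plots look fine.

Block p38 with 10 µM SB202190 and JNK with 2.5 µM SP600125 during digestion, red cell lysis, staining, sorting and collection. Harvest and wash in a tenth of those concentrations. Also, stop waiting for a smooth slurry. After 20 minutes at 37 °C, draw the released cells into ice-cold buffer containing both drugs. Give the leftover pieces 20 minutes in fresh enzyme, then pool.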